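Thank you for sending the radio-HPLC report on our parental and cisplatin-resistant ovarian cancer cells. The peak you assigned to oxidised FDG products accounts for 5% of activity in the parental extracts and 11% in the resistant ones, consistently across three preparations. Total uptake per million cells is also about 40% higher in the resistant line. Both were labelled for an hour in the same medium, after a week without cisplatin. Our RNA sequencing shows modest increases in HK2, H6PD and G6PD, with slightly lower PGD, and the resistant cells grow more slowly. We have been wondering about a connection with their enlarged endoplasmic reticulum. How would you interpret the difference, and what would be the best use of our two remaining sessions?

The resistant cells accumulate about three times as much oxidised product per cell, combining the 2.2-fold larger fraction with 1.4-fold uptake. My best guess is increased oxidation of FDG-6-phosphate, with HK2 contributing to uptake and lower PGD possibly slowing onward processing. The enlarged ER makes H6PD attractive, but neither that nor modest RNA changes distinguishes it from cytosolic G6PD, and the peak isn't a direct measure of pentose phosphate flux.

I'd use session one to compare control, H6PD and G6PD siRNA pools in both lines, in triplicate if capacity allows. G6PD can supply most of this peak, yet its inhibitors DHEA and G6PDi-1 can enlarge it, so they can't replace knockdown. That pattern may not hold in your lines, so check both enzymes. Start with 10 to 20 nM siRNA for 72 hours, confirm protein loss before booking, and keep the labelling unchanged. If runs are limited, prioritise the resistant line with a parental control. Record protein as well as cell number, since larger cells could explain the extra uptake, and match confluence.

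Let that decide session two. If either knockdown lowers the oxidised fraction, confirm with an independent siRNA and ideally a rescue. If neither does, test the double knockdown for redundancy, and PGD knockdown in parental cells to see whether slower removal reproduces the peak.

Meanwhile, blot for H6PD, G6PD, PGD, calnexin and BiP. That costs no tracer time and helps show whether H6PD simply tracks ER abundance or accompanies ER stress.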